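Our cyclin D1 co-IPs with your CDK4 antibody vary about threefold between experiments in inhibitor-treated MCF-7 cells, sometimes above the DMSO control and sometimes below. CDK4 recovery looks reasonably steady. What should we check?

Check cell state and treatment timing first, since cyclin D1 turns over quickly and tracks serum, estrogen and confluence. Blot your saved inputs and compare them with the cyclin D1 to CDK4 ratio in each IP.

If the inputs swing too, standardize the cultures. Use one serum lot, fix the time since feeding and dosing, and harvest at 60 to 70% confluence alongside matched DMSO controls. Use fresh inhibitor aliquots and confirm activity by phospho-Rb.

If the inputs are steady, suspect complex loss during handling. Use fresh, cold lysates in 0.5% NP-40 with protease and phosphatase inhibitors, a two to three hour IP and identically timed washes. Duplicate IPs from one lysate will reveal technical scatter.

Should those duplicates agree, probe for p21 and p27, which stabilize the complex and can redistribute with CDK4/6 inhibitors.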